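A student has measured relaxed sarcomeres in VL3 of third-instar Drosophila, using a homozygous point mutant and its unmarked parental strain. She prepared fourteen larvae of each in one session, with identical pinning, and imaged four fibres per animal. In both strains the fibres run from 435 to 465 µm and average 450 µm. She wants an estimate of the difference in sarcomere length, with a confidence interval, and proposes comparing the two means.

Each larva's mean can be written as a genotype baseline, plus a slope times fibre length, plus noise. The slope appears because growing larvae lengthen their sarcomeres. It follows that

expected difference = genotype effect + slope × difference in mean fibre length.

The last term causes trouble when one strain is smaller, and one then compares a single muscle within a shared window, such as 400–500 µm. Here both strains average 450 µm over the same narrow range. The term is zero, and her plain comparison is right.

She should average the four fibres from each animal and subtract the parental mean from the mutant mean. With s₁ and s₂ the standard deviations among larvae, the standard error is √(s₁²/14 + s₂²/14). The 95% interval extends about 2.1 standard errors either side.

Reports of the size relationship are inconsistent, and plotting her two lengths will show whether it appears here. Tubby, which shortens sarcomeres, is absent from her control. Reduced contraction can lengthen them, so any later claim of direct action would need crawling data.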